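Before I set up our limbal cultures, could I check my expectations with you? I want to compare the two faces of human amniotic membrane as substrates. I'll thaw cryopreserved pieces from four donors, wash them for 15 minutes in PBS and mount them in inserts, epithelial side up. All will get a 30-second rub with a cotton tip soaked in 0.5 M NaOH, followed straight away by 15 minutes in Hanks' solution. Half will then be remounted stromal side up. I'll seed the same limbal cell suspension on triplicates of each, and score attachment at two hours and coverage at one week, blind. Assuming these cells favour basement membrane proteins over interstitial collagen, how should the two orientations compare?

Amnion is a single layer of epithelium on a fairly thick basement membrane, rich in laminins, collagen IV, nidogen and perlecan. Beneath that lies stroma made mainly of interstitial collagens such as I and III. Alkali dissolves cell membranes and cytoplasm within seconds, so the cotton tip can wipe the epithelium away. That should leave you with basement membrane on one face and stroma on the other.

The thing I'd pause over is whether the NaOH takes the basement membrane too, since the two faces would then look much alike to your cells. For that, it would have to extract or wreck most of an insoluble, cross-linked protein network. A long soak could do it, but you're applying a swab's worth for 30 seconds, much of that time spent on the overlying cells, and then washing straight away for 15 minutes. Cells are far more vulnerable than matrix on that timescale, so I'd expect the basement membrane to come through as a usable, continuous surface. Every piece also gets the same treatment before half are flipped, and the shared suspension and blind scoring keep the comparison fair.

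So the pieces left epithelial side up should do better. At two hours I'd expect more cells attached and starting to spread, because their integrins, particularly α3β1 and α6β4, can engage the exposed laminin immediately. At one week that face should show greater coverage, with a more continuous epithelial sheet. The stromal face should still support some growth, but more slowly and patchily. The gap may narrow as those cells lay down their own matrix, especially if the better cultures reach confluence early.

Average your triplicates and compare orientations within each of the four donors, since membranes will differ in overall performance. I'd go ahead as planned.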